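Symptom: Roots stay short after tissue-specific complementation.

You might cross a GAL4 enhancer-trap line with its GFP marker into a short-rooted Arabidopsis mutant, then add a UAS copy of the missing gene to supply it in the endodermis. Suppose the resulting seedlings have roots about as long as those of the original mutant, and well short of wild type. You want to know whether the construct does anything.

Grow mutants with the same GAL4 insertion and GFP marker, at the same copy number but without the rescue construct, on the same plates. Driver chromosomes can worsen mutant phenotypes in flies, which makes this a sensible precaution in plants too. If your driver line shortened the roots further, growth restored by the construct could be invisible beside the original mutant.

Subtract this matched group's mean root length from that of the complemented seedlings and calculate a confidence interval. Use that difference to decide whether the construct promotes growth.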